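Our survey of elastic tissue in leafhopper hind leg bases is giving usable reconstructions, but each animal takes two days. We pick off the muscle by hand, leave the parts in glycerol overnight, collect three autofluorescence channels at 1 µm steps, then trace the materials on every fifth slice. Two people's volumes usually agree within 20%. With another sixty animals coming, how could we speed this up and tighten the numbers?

I'd start by replacing hand tracing with a trained pixel classifier and a written boundary rule. Your 20% disagreement probably comes mostly from where each person draws the edge of a graded material. To check, have both people trace the same ten slices. A consistent offset points to different definitions, while scattered differences suggest weak contrast.

1. Agree on the boundaries. Define anatomical limits and a channel ratio that counts as elastic tissue, and fix the display settings for any manual work. Check the rule against wide-field UV photographs, because chitinous cuticle also fluoresces blue at 405 nm and can inflate resilin volumes.
2. Standardise acquisition. Keep orientation, glycerol time and microscope settings constant, and image a fluorescent reference slide each session so that drift doesn't become a volume difference.
3. Train ilastik or Labkit on all three channels. Use sparse, agreed labels from five or six existing animals spanning your range, and include a muscle class. Test on several others before batch processing, then correct only obvious errors, blind to group.
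4. Prepare six to eight animals together. The overnight soak then costs little, and you can image one batch while dissecting the next. Remove only muscle that blocks the view, and avoid KOH, which can damage the material you're measuring.
5. Scan less. Crop tightly and try 2 µm steps. You can test this today by dropping alternate slices from existing stacks and resegmenting. Accept it if volumes shift by less than about 5% and thin features survive.

If contrast is weak, try staining a few spares overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Image resilin at 488 nm (collecting 520–580 nm) and cuticle at 405 nm (410–465 nm). This separates them in adult froghoppers and planthoppers, but the dye isn't chemically specific, so check it in leafhoppers against UV photographs taken before staining.

If the classifier struggles, try Biomedisa, which interpolates between your traced slices using the image data. If you only need volumes, Cavalieri point counting is a quick alternative: use 10–15 evenly spaced slices with a random start, and aim for about 200 points on the tissue.

Before committing, have both people process five animals independently, aiming for agreement within 5–10%. Remount and rescan a few too, because a classifier can be repeatable yet biased. Finally, run your earlier stacks through the same pipeline so the whole survey is comparable. If you switch to staining, measure a few animals both ways before pooling volumes.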